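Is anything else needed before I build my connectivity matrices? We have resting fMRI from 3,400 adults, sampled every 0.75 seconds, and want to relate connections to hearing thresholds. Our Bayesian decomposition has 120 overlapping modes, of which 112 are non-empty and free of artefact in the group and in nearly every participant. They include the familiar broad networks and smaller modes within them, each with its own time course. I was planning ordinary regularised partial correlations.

Taking one time course per mode and computing partial correlations is the standard route, and its weakness appears when a mode lumps together regions with different activity. With only 25 or so modes, those mixtures can produce false edges that change from person to person. The remedy in large cohorts is stochastic PROFUMO at 100–150 modes, followed by a count of survivors, since a nominally large classic PROFUMO fit can shrink to around 40.

Your description already settles this. You have 112 usable modes, present in individuals, and the subcomponents have their own time courses alongside the broad networks. There is no reason to refit, so carry on with your plan.

Use all 112, including connections between a broad network and its smaller modes. For each participant, add 0.01 to the diagonal of the time-course correlation matrix and invert it to get Q. Each edge is atanh(−Q_ij/√(Q_ii Q_jj)). Relate these edges to hearing thresholds, adjusting for your usual confounds, such as age and head motion, and correct for multiple comparisons.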